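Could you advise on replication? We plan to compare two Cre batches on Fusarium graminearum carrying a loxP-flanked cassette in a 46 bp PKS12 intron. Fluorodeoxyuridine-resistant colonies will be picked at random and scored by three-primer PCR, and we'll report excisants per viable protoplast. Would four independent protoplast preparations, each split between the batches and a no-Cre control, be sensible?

Your design leaves a remnant in a small processed element, which can weaken a gene. In short fungal introns, loxP can do this despite intact splice signals, probably by hindering splicing. Labs' results are mixed, so anyone needing colour back should check recovery and favour a site just upstream of the start codon, where the cassette also silences but the scar can be nearly harmless.

To distort a count, though, weak pigment must influence scoring. You pick randomly and score DNA, so a pale excisant counts like any other.

Keep your strain and the four preparations. Score products of wild-type length plus the scar, and compare the batches within each preparation.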